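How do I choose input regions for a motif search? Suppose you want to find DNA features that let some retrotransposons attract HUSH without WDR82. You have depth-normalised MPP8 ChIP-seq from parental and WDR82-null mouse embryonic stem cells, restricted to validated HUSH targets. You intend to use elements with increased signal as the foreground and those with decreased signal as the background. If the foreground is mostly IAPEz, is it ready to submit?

A foreground dominated by IAPEz is the warning sign. In these knockout cells, the shared subunit MPP8 gains relative signal at HUSH-bound IAPEz elements while TASOR, the defining subunit, is being lost. Your search would return features of elements that HUSH is leaving, validated targets though they are.

Obtain TASOR profiles for both genotypes and regroup the elements by TASOR change, handling LTRs and LINE-1s separately. With MPP8 alone, LTRs and TRIM28-bound sites cannot be assigned to either group. Run the motif search once TASOR has supplied the labels.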